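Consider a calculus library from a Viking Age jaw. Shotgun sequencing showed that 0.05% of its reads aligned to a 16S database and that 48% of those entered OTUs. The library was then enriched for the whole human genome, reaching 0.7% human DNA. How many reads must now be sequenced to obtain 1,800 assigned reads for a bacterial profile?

The telling detail is that the 48% was measured before enrichment.

A usable read passes two filters. From D total reads, a fraction f aligns to 16S, giving N = D × f. Stricter OTU picking then accepts a fraction p in shotgun data. Capture can lower this second fraction while sparing the first, even when human DNA stays scarce and its fragments lengthen. The mechanism is unknown, so we introduce an empirical ratio, r, of captured to shotgun assignment rates.

Assigned reads are therefore A = D × f × p × r, and D = A / (f × p × r).

For calculus, begin with r = 0.5. Then D = 1,800 / (0.0005 × 0.48 × 0.5) = 15 million, twice the uncorrected answer.

This assumes that extra reads represent new molecules, so check duplication. Because r is thinly supported, measure it on several identically processed pairs of captured and uncaptured libraries. Compare those at equal assigned depth. Phylum proportions should stay similar, but finer agreement needs separate testing.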